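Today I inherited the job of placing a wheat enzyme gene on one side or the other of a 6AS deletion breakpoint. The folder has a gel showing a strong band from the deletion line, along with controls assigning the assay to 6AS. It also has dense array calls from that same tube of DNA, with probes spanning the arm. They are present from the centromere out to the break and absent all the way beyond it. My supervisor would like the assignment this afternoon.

These lines arise when a chromosome breaks and loses its end, so a surviving marker normally lies on the centromere side. The exception comes when a distal scrap reattaches without showing in the banding. If cytology were all I had, I would require bands from lines broken farther out as well. But this DNA has been densely genotyped, and no block of probes reappears beyond the break. Its structure is already verified, so one line is enough. I will record the gene as proximal and send the assignment today.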